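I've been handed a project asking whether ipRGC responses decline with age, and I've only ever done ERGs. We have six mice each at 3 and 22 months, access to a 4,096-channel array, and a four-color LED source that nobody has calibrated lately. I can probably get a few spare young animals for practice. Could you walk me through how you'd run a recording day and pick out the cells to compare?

I'd pick cells with two tests, a spectral comparison and synaptic blockade, and compare intensity-response curves between ages. Blockade alone can miss most ipRGCs, probably the weaker non-M1 types. First, borrow a spectrometer and power meter and calibrate all four LEDs at the tissue plane, in photons/cm²/s. Design melanopsin-high and melanopsin-low mixtures, matched for both cone opsins and each bright enough to saturate rods. Then practice on three or four young mice until your yield is consistent, because the old ones are hard to replace. The spectral test may not work everywhere, and matching is harder in wild types, so check it now, ideally against a melanopsin knockout.

Dark adapt overnight, as for ERGs, and record at the same time each day, alternating ages. Dissect under infrared or dim red light in Ames' medium bubbled with 95% oxygen and 5% carbon dioxide. Remove the vitreous thoroughly, since this largely determines signal quality. Mount a piece from a consistent region ganglion side down, weight it gently, and perfuse at 4 to 6 mL/min and 32 to 34 °C. Keep the other eye oxygenated in darkness as a backup.

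Let it settle for 90 minutes, then check its health with dim flashes. Interleave ten 10 s steps of each mixture, separated by 80 s of darkness. Wash in 50 µM L-AP4, 20 µM NBQX and 50 µM D-AP5 for 20 minutes, and confirm that fast responses disappear. Give 30 s blue steps from about 10^11 to 10^15 photons/cm²/s in ascending half-log increments, allowing two minutes after dim steps and five to ten after bright ones. Finally, repeat a middle intensity to check for rundown. Budget about six hours.

After spike sorting, keep units with clean refractory periods, merge duplicates, and select those with a repeatable rise in firing under blockers, typically starting slowly and outlasting the light. Set the criterion on your practice data, for example three standard deviations above baseline for several seconds, and apply it blind to age. Also accept units with extra late firing to the high mixture (p < 0.0025) and no matching onset difference. Either test suffices, since they can find largely different cells. Inspect bright steps by eye, since ipRGC spikes can shrink and escape the sorter.

Compare sensitivity, peak rate, latency and responder density, treating the mouse as the replicate. Analyze spectral-only cells separately, since their firing also reflects rod and cone aging. Six per group will reveal only fairly large effects, so choose one primary measure, ideally sensitivity. Track overall unit yield and spike amplitude too, because poor contact in old tissue can mimic decline.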